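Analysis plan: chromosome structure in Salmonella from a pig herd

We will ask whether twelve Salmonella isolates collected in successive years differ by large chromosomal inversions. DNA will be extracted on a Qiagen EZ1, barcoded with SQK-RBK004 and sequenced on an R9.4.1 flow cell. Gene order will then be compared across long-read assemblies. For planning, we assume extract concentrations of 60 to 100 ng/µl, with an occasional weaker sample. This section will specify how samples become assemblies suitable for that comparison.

The comparison requires closed chromosomes, because a contig break can conceal an inversion boundary. We will not standardise libraries to 400 ng, since that would take 4 to 6.7 µl of EZ1 eluate, and volumes exceeding 2 µl inhibit rapid library preparation. We adopt this limit on the strength of bench experience, in the absence of a documented comparison.

Following Qubit quantification, the default input will be 2 µl of eluate diluted with 5.5 µl of water, supplying an expected 120 to 200 ng. Approximately 125 ng of unpurified DNA can close the chromosome in Salmonella Heidelberg, and we take this as the starting value for our isolates.

Only extracts supplying substantially less will be purified, using 1× AMPure beads and elution in 20 µl of water. These will be requantified and loaded at up to 400 ng in 7.5 µl.

The twelve libraries will be sequenced for 48 hours and assembled with Flye. Open chromosomes will be reassembled with Canu, and inversions will be scored by aligning the closed chromosomes to that of the earliest closed isolate.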